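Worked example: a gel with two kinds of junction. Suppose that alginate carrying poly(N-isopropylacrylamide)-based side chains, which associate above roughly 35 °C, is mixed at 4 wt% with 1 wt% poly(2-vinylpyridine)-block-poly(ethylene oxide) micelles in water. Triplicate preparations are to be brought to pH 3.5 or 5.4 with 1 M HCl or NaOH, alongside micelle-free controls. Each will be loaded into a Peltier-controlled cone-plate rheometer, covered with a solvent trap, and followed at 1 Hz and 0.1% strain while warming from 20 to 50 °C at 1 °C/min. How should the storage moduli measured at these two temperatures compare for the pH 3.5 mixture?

Small-amplitude rheometry grew up around homogeneous polymer melts and solutions. It assumes that the sample stays uniform, grips the plates and is undisturbed by the deformation. Your junctions are physical, so the oscillation could in principle break them. However, associating polymer gels usually remain linear to strains of roughly a percent or more. Yours would have to be unusually brittle to be damaged at 0.1%.

Uniformity and grip deserve a look too. At pH 3.5, alginate is near its pKa and less soluble, so collapsing side chains could expel water and cause slip, giving a false fall in modulus. Reversing the trend would take substantial separation. Roughly half the carboxyl groups remain charged, the poly(ethylene oxide) helps keep complexes hydrated, and the ramp lasts only 30 minutes, so I think that unlikely.

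At this pH, the poly(2-vinylpyridine) is largely protonated, so the original micelles loosen and their cationic blocks can bind alginate. Together with hydrogen bonding involving the protonated alginate, this should give appreciable elasticity already at 20 °C. Warming may weaken some hydrogen bonds, but the ionic associations should persist while the side chains add many hydrophobic junctions.

You should therefore find a clearly higher storage modulus at 50 °C than at 20 °C, with a soft gel becoming a stronger one. The relative rise will probably be smaller and more gradual than at pH 5.4, because the cold sample starts stiffer. Your micelle-free controls will show how much of that initial stiffness comes from acidification alone.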